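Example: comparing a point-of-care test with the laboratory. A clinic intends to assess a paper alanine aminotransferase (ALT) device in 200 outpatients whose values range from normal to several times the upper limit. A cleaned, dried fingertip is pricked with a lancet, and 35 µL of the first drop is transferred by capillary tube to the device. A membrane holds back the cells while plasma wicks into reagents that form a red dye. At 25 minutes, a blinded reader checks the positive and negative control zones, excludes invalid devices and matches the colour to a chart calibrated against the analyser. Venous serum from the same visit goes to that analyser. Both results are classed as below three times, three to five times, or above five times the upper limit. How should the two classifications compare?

Both methods measure ALT activity in the fluid part of blood, and plasma and serum contain essentially the same amount. The chart is calibrated against the analyser, the samples come from one visit, and the control zones remove failed devices.

The first drop can contain some tissue fluid, which might dilute the enzyme. However, the categories are wide. Moving a result from four times the upper limit to below three would require a loss of more than a quarter, which is unlikely in a freely flowing 35 µL sample from a dried finger. A small dilution would affect only values already close to a boundary, where matching a colour by eye is uncertain anyway.

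The two classifications should therefore agree for most patients, especially those with normal or very high ALT. Disagreements should cluster near the threefold and fivefold cutoffs and should almost always be by a single category.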